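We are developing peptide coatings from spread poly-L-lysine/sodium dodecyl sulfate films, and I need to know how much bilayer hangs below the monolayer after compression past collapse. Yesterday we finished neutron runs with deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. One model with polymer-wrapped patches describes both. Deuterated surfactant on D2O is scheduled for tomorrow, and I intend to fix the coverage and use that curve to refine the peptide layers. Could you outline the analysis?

Leave tomorrow's coverage open. Agreement between your first two contrasts does not predict the third, because assembly beneath the monolayer may depend on isotopic composition. Patches covering some two fifths of a surface can become undetectable with deuterated surfactant on D2O. Fixing their coverage could push that difference into the peptide parameters you want.

Tonight, simulate all three contrasts from no patches to more than you currently fit. Begin tomorrow's contrast with both the bilayer and its underlying peptide deleted, retaining the peptide bound to the monolayer.

Next, work out what is visible. Each layer's scattering length density is Σφᵢρᵢ, the volume-weighted sum over its components, corrected for exchangeable protons. A deuterated bilayer barely stands out from D2O, so any patch signal will come mostly from peptide.

Once the data arrive, link the chain, headgroup and bound-peptide parameters across all curves, with one headgroup per chain. Link the extended layers' thicknesses as well. Now run two fits, one with their volume fractions shared and one with bilayer and underlying peptide fractions free in each contrast, bounded below by zero. Prefer the shared version unless freeing them clearly helps. Make this comparison before reshaping the bound peptide.

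Then total the surfactant across layers using Γ = Σφd/(N_A V), with surfactant fraction φ, thickness d, Avogadro's number N_A and molecular volume V. Compare it with the air-contrast-matched measurement at Q = 0.01–0.03 Å⁻¹. More than about 4.2 μmol/m² exceeds a full monolayer, but supports patches only in the composition measured.

If a fraction refines to zero, write "no extended structures resolved". Neither the direction nor the size of any effect is established for your peptide. Fresh films and ellipsometry on each composition can help separate an isotope effect from film variability or misassigned peptide.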